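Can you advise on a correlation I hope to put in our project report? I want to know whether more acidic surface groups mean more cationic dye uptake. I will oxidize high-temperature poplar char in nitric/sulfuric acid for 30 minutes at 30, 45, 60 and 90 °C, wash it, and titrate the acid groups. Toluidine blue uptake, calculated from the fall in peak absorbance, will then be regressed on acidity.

The 90 °C sample could create your trend by itself. Char treated that harshly can red-shift toluidine blue by some 35 nm, and the resulting drop at the original peak gets counted as uptake. It can also stain the liquid brown, masking uptake. Blanking cures only the second error. Your treatments at 60 °C and below give usable readings.

Collect full spectra, and test any tinted or shifted preparation before regressing. Shake it in buffer alone as in the assay, centrifuge, and confirm the pH. Reserve some liquid as a blank and put known dye into the rest. After blank subtraction, this solution and the uptake supernatant must both reproduce the positions and shapes of all measurable bands of buffered dye, and the known dye must read at its true concentration.

If you see browning and a shift, it is fair to write, "Uptake could not be quantified by absorbance. The tint is likely due to breakdown of the char surface, and the shift possibly reflects binding to released matter, leached ions or altered pH." It would be unjustified to assert that acidic fragments bound the dye, or that this char adsorbed most. Fit only the preparations with valid readings, and explain any exclusion.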